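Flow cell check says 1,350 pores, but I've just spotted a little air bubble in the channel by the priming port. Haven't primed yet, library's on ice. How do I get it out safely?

A small bubble there is normal, and you can draw it back out through the priming port before adding anything. Leave the library on ice.

1. Keep the flow cell flat with the SpotON port closed, and slide the priming port open.
2. Set a P1000 to 200 µl and seat an empty tip upright in the priming port, without pressing the plunger.
3. Slowly turn the dial up to 220 to 230 µl, stopping once the air is out and a little buffer enters the tip. Take no more than 20 to 30 µl, because the sensor array must stay covered and air permanently damages pores.
4. Remove the tip and check for continuous buffer from the port across the array.
5. Prime with the usual 800 µl, with no air at the end of the tip. Go slowly and leave the last few microlitres behind, then wait five minutes and carry on with your protocol.

If the bubble doesn't move, reseat the tip, as a poor seal is the usual reason, and retry within the same total buffer limit. Don't tap the cell or try to flush it through. Should a little air reach the array, leave it and load anyway, since with 1,350 pores you can afford to lose a small patch.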